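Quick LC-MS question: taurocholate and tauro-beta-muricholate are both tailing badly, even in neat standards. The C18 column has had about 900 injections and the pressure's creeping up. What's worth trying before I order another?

With rising pressure, I'd suspect a fouled guard or column inlet. Try these in order, injecting a standard after each:

- Replace the guard and inline filter, and reseat the fittings to remove dead volume.
- Flush to waste at reduced flow with about 20 column volumes each of 10% acetonitrile, pure acetonitrile and isopropanol, then re-equilibrate. Backflush if the manufacturer allows it.
- Make fresh mobile phase with 5 to 10 mM ammonium acetate, since taurine conjugates can tail with formic acid alone. Dissolve the standards in roughly your starting solvent.

If a neutral test compound also tails after that, the bed has probably developed a void, so replace the column. Nine hundred injections is a respectable life with biological extracts.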